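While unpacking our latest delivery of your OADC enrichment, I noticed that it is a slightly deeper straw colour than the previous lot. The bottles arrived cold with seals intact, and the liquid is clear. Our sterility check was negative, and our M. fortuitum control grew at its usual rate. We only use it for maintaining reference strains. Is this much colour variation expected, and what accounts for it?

Yes, a slightly deeper straw colour is normal variation between lots of OADC, which ranges from very pale yellow to light amber. With cold delivery, intact seals, clear liquid, a negative sterility check and normal control growth, you can put this lot into use.

The colour comes mainly from the bovine serum albumin. Albumin carries small amounts of plasma pigments, such as bilirubin, haem and carotenoids, and how much remains depends on the source plasma and its purification. At about 5% albumin, small differences are easy to see, especially with two lots side by side. They have no practical bearing on maintaining reference strains, and will be barely visible once the enrichment is diluted to the usual 10% in medium.

Record the appearance with the lot number and your QC results, and store the bottles at 2 to 8 °C, protected from light. A photograph against white paper makes a handy comparison for future deliveries. You would only need to set a bottle aside if it developed cloudiness, a precipitate or a marked colour change during storage.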